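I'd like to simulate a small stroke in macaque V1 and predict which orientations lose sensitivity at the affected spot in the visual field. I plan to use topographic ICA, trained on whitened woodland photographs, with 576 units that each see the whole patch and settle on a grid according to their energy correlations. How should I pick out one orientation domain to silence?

You will be choosing units by their place in one space, the grid, and predicting a consequence in another, the visual field. A cluster is only sure to carry over between two spaces if the mapping between them preserves neighborhoods in both directions.

Macaque V1 has such a mapping in its smooth retinotopy. Topographic ICA is only locally retinotopic, so two distant clusters can serve the same image location at orthogonal orientations. You could silence a handsome patch of grid and report the effect of losing a primate domain, although those units never had a territory of their own in the visual field.

Before choosing a lesion, then, find out whether the model has domains in visual space. Fit Gabors, and drop units whose mean absolute error exceeds 12.5% of the filter's range. Plot the rest at their fitted centers, colored by orientation, without smoothing. Divide them into four orientation classes, and repeat with five and six. For each class, bin the centers using about as many bins as units, calculate the Kullback–Leibler divergence from even occupancy, and rank it among 10,000 uniformly random sets of equal size.

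Expect an ordinary or low rank, meaning no detectable domains. In that case, make your lesion in a model with verified smooth global retinotopy.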